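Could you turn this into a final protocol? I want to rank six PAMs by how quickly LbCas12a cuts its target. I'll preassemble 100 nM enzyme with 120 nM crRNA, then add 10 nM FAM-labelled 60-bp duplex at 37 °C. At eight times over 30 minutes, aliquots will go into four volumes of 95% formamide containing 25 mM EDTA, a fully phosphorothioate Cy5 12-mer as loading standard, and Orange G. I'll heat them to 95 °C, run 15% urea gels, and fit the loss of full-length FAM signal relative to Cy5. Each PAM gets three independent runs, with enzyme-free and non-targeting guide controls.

The ranking will depend mostly on where your eight time points fall. With roughly tenfold excess enzyme at 37 °C, a good PAM could plausibly give a half-life of ten to thirty seconds, while a poor one may take many minutes. I can't predict the rates for your spacer, but evenly spaced samples would put the first reading after zero near four minutes, when several PAMs could already be finished and look identical.

Activated Cas12a also degrades single-stranded DNA, which would ordinarily threaten a loading standard. Yours is phosphorothioate and meets the enzyme only in about 76% formamide and 20 mM EDTA, against roughly 2 mM magnesium carried over from a typical buffer, so it should be safe. Further trimming of cut products won't affect a fit to full-length loss, and collateral attack on intact duplex should be comparatively slow. Signal is adequate too, since 10 µL of quenched sample holds 20 fmol of FAM, enough for a laser scanner. The 12-mer should stay behind the Orange G on a 15% gel.

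Keep your design, with the sampling weighted towards the first minute. Preassemble the enzyme and crRNA, warm to 37 °C, and start by adding duplex, giving final concentrations of 100, 120 and 10 nM. Take zero from the matched enzyme-free mix, then quench aliquots into four volumes of stop solution at 7, 15 and 40 seconds and 1.5, 4, 12 and 30 minutes. Heat at 95 °C for five minutes and run until Orange G nears the bottom. Fit full-length FAM over Cy5 to a single exponential with a plateau for each of the three runs, alongside both planned controls. Rank the PAMs by mean observed rate at 100 nM enzyme, reporting any that are mostly cut by seven seconds as tied and too fast to resolve.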